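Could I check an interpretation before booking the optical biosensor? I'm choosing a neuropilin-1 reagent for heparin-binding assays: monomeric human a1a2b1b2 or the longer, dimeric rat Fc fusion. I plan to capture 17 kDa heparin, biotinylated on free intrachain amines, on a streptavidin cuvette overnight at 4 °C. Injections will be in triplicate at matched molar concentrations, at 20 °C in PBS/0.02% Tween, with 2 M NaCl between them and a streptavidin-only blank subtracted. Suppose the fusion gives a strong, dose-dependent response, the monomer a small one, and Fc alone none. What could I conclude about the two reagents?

The sensor reports bound mass, so the fusion should give roughly three to four times the monomer's signal at equal occupancy, and its two arms can also grip the surface together. Could the biotin be hiding the monomer's sites? Free amines are scarce in heparin, so a chain of roughly 30 disaccharides carries only one or a few biotins. Most of it stays accessible, and both proteins meet the same surface.

So the fusion binds heparin through its neuropilin-1 portion and is the more sensitive reagent for your assay. I'd choose it. Divide the responses by molecular mass before calling the monomer weaker; any remaining gap could reflect dimerisation, the extra domains or species.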